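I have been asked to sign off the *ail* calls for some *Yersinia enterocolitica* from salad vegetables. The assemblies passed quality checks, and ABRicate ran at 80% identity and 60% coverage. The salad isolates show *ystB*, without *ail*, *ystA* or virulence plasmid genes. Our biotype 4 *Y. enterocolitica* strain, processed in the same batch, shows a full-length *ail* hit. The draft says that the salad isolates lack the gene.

Rejecting these negatives on reflex would hold up a sound report. I would worry if the search had never detected this species' *ail*, because VFDB at these thresholds can miss every carrier while finding other genes and *Y. pseudotuberculosis ail*. That calls for a same-species control and annotation. Here, however, our own biotype 4 strain gave a full hit in the same run, so this search can see the gene. The other markers agree. I'll approve the calls as drafted and record the database version, thresholds and control result.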